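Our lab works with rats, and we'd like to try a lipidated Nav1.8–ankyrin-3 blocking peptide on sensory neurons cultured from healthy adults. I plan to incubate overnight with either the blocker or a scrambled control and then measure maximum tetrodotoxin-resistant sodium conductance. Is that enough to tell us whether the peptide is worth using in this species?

It may not be. In embryonic mouse sensory neurons, this disruption cuts conductance by roughly a third after cAMP stimulation, with no detectable cut beforehand. Whether rat neurons behave likewise isn't established, so split your cultures.

Pretreat with peptide or scramble, then give half of each group 8-Br-cAMP just before same-day recording. The mouse conditions are 30 µM peptide for 24 hours, then 250 µM analog for 30 minutes at 37°C. Calculate the percentage reduction against matching scramble in each half. If stimulation makes it clearly larger, judge the peptide with stimulation.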